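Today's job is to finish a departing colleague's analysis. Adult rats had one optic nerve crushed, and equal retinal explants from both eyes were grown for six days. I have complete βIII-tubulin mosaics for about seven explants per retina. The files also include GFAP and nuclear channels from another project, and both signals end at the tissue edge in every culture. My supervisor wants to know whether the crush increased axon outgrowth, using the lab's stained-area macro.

Could anything besides axons be adding to the area? I would worry about that after ischemia, when Müller cells and astrocytes leave explants in greater numbers and some show up in the βIII-tubulin channel. Then I would need to count only GFAP-negative fibers at a set distance. The fact that this is a crush wouldn't settle the matter by itself, but the other channels do. With no GFAP or nuclei beyond the edge in either group, glia aren't contributing to the region I'm measuring. The macro is suitable as it stands.

I'll scramble the filenames, trace each explant body, and let it measure the tubulin-positive area outside, with the same settings throughout. Pieces that lifted off get dropped and logged. Since growth varies a lot between pieces, each retina gets one mean value, and each crushed eye gets compared with its partner.

My figure will show the paired values for every rat and the average difference with a confidence interval. If the crushed side is reliably higher, I'll call it greater axon outgrowth in culture.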